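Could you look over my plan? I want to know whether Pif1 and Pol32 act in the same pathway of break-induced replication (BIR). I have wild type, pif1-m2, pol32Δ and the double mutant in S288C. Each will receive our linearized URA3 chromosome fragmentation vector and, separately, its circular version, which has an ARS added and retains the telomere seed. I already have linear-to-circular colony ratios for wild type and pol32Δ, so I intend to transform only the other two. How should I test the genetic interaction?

Rerun all four strains, using a URA3 CEN/ARS plasmid without telomeric sequence as the circle. Your present circle needs no repair, yet it can give no transformants in pif1-m2. A zero leaves the ratio undefined, while a low count inflates it and could make the double mutant look no worse than pol32Δ.

1. Split each competent preparation, giving one portion 100 ng of linear vector and another 100 ng of the new plasmid. Pilot the dilutions.
2. Divide each count by the fraction plated, and inspect the control yields.
3. Calculate linear yield divided by control yield, then express it relative to that day's wild type.
4. Over at least three independent experiments, compare the double mutant with each single mutant and with the product of their relative efficiencies.

Leave out your earlier ratios, because a control that transforms better lowers every value. Remember that pif1-m2 may retain some BIR, which complicates epistasis.

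The circle's failure is known for one vector, and the seed is the likely but untested cause. Running both circles will show whether yours behaves that way.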